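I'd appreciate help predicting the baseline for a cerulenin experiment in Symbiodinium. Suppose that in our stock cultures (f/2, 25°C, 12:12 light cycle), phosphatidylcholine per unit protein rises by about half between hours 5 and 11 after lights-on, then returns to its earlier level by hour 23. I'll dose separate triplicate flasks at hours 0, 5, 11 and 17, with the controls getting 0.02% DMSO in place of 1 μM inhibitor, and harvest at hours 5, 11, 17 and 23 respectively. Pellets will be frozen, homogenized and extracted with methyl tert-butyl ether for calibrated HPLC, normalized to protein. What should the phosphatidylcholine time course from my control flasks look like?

Your controls are essentially stock cultures given a little solvent for five or six hours, so I first ask whether DMSO could move phosphatidylcholine by anything approaching 50%. At 0.02% by volume, it is about 3 mM, against seawater at roughly 1,000 milliosmolar, an osmotic change of about 0.3%. Appreciable membrane effects generally need concentrations near a percent or more, some fifty times higher. Symbiodinium also naturally contains DMSO and abundant related sulfur compounds. Since each flask gets one dose for nearly the same duration, nothing accumulates across the series, and the rhythm already occurs in your solvent-free stocks. A solvent artifact is therefore very unlikely.

I also wonder whether growth could exhaust nutrients or shift the protein denominator. With doubling times of roughly two to four days, six hours adds only about 4 to 9% to biomass on average, too little to newly starve a healthy f/2 culture. Any daily protein rhythm is already included in your stock measurements.

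With the flasks kept on the same light schedule, I expect the controls to reproduce the stock pattern, plotted by harvest time. Setting hour 5 to 1.0, phosphatidylcholine per unit protein should reach about 1.5 at hour 11 and return to about 1.0 at hour 23. Hour 17 will most likely be intermediate, although your stock figures do not fix its value. Compare each cerulenin group with the control harvested at the same hour.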